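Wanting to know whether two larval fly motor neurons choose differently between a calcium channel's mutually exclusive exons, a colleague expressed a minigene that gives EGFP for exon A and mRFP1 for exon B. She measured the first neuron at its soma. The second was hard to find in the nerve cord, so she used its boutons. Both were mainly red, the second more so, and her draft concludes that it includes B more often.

A single motor neuron can show different reporter ratios at its two ends, with the terminals leaning further toward the dominant exon. Free diffusion of the fluorophores does not guarantee otherwise. Two neurons with identical splicing could therefore produce the contrast in this draft.

The essential revision is to compare matching compartments. She should image both sites in both neurons at unchanged settings, using sparser labeling to isolate the hidden soma.

She should also repeat the work with reversed color assignments. Multiplying the original red/green by the reversed construct's green/red and taking the square root gives the molar B:A reporter ratio, calculated separately for each site. For each construct, she can then average log2[(B/A in boutons)/(B/A in soma)] over animals. A shift tied to the exon retains its sign, whereas one caused by color changes sign. Background errors could survive this check, so she should vary the subtraction.

Because the pattern is documented for only one gene, her tests should be two-sided. The conclusion should wait until a difference appears within a compartment.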